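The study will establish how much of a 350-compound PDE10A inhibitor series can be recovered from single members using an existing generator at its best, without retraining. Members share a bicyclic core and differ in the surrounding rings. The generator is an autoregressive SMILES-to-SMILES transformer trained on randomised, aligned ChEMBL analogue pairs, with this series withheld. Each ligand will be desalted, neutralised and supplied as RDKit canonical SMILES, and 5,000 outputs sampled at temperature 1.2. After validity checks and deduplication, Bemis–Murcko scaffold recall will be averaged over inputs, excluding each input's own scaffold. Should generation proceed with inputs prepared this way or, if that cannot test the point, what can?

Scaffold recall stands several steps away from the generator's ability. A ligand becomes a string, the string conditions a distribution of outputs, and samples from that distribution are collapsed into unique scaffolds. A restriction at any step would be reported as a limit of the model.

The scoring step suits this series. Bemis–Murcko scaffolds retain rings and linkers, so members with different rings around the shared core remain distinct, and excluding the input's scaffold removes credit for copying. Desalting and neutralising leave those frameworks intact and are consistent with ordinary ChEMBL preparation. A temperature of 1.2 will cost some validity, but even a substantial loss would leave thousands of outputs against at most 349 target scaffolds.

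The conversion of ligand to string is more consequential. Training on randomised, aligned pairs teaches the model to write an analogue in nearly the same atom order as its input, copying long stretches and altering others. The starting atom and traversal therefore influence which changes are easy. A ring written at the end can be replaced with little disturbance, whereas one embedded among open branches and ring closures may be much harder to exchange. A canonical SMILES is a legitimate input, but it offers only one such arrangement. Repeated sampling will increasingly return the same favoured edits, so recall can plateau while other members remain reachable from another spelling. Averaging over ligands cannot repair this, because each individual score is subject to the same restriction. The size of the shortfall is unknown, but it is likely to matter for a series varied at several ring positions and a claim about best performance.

The useful arrangement follows from what must survive. All members share the core and differ around it, so the core belongs at the start, where copying is likeliest, and the surrounding rings later. Canonical strings and randomly chosen roots will often begin in a substituent, which risks spending samples on core edits that cannot recover any member.

Each ligand will therefore be supplied as a core-first SMILES, selected from shuffled atom orders as the one that opens with the core and completes it soonest. Sampling and scoring can remain as planned. Because the positional preference is inferred, a few ligands will also be run from canonical strings at the same budget, to confirm that core retention and scaffold recall improve.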